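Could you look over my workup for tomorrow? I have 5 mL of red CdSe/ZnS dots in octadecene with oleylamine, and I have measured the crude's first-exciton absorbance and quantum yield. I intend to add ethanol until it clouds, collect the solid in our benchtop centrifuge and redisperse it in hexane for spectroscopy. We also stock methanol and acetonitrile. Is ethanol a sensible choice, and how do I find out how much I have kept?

Cloudiness like this arises when a polar solvent makes the liquid inhospitable to the dots' oily ligands, so the particles gather into agglomerates that scatter light. Much of the octadecene and free ligand stays in the liquid.

Those agglomerates are troublesome when a bed of nonporous beads has to catch them, since they do not adhere unaided. Such a bed needs methanol loading to preserve an oil film that holds the dots. You are collecting by centrifuge, however, which only requires that they sediment. Ethanol is a sound choice, so go ahead.

Add it until the turbidity persists, spin in balanced tubes, and inspect the supernatant under ultraviolet light. If it glows strongly, add more ethanol and spin again. If an oil separates in place of a pellet, mix in a little hexane and repeat. Decant, then redisperse in a known volume of hexane.

Multiply the dilution-corrected first-exciton absorbance by volume for both product and crude, and divide the first result by the second to obtain recovery. Finally, remeasure the quantum yield.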